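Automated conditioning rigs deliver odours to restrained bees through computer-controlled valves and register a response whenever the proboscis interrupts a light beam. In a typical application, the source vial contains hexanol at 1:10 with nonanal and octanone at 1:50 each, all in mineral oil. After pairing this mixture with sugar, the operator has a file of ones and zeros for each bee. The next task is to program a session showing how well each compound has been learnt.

A beam is broken just as completely by a bee with a weak memory as by one with a strong memory, provided the odour is intense enough to make her respond. Tests at training strength can therefore conceal unequal learning, even with concentrations matched.

Load every compound at 1:500, tenfold below the weakest training level, as well as at 1:50 and 1:10. Verify with other bees that each is learnable and discriminable at 1:500. For at least 30 trained animals, program unrewarded tests in ascending concentration, randomised within levels. Interleave mixture trials rewarded for 0.5–1 second, and exclude and report bees that stop responding to these.

Follow Cochran's Q with McNemar comparisons against the mixture at 0.05/9, and tabulate the proportions. The compound that best sustains responding at the lowest level is the best candidate for the strongest memory in this mixture.

The tenfold margin has limited support, drawn from hexane on filter paper, and oil releases odorants differently. Run a pilot, diluting further if everything matches the mixture and less if all responses vanish.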